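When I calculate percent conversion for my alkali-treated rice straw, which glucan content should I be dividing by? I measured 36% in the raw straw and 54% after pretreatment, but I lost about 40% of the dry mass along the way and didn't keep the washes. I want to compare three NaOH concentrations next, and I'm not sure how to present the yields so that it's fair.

Use 54% to describe how digestible the pretreated solid is, but compare NaOH concentrations on the raw straw basis, because that penalises treatments that lose glucan. I'd report three numbers for each concentration.

- Enzymatic conversion is glucose released × 0.9, divided by the glucan in the assay (pretreated dry mass × 0.54 for this batch). The 0.9 corrects for water added during hydrolysis.
- Glucan recovery is solids recovery × pretreated glucan content, divided by raw glucan content. Yours is 0.60 × 54 / 36, or about 90%.
- Overall yield is conversion × recovery. For example, 80% conversion would give 72% of the original glucan, or about 29 g glucose per 100 g raw straw.

Your figures are sensible for alkali treatment, which mainly removes lignin, silica and some hemicellulose. Discarding the washes doesn't affect these calculations. Just describe the missing 10% as glucan not recovered in the solids.

For the comparison, pretreat in triplicate and measure solids recovery and composition for each condition, keeping hydrolysis time, solids loading and enzyme per gram of glucan constant. Weigh the whole washed, wet cake and dry only a subsample at 105 °C to get an accurate recovery. Keep the rest moist for hydrolysis, since oven drying collapses pores and lowers digestibility.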